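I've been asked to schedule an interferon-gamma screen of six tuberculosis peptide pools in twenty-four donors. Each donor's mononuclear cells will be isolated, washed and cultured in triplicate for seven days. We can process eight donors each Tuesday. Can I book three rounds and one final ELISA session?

A week is a long wait for a fragile ingredient, and any active enzymes nearby have time to consume it. Thawed, unfixed brain, for instance, digests itself during warm Golgi-Cox staining, leaving fewer neurons to see.

The concern with peptides is that they can fail in week-long whole blood, probably because blood proteases remove the stimulus. Labs differ on that, so a whole blood screen would need a format check. But I'm culturing isolated cells, where pools are standard and this failure hasn't been seen, though direct comparisons are few.

I'll keep the peptides and book three Tuesdays, with the usual medium and mitogen wells. I'll freeze each day-seven supernatant, assay them together, and subtract each donor's background.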